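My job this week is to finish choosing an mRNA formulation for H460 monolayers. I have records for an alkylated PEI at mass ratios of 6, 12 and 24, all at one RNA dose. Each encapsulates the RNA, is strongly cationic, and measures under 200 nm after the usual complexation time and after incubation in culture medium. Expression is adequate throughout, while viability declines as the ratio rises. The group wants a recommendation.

I would distrust the lowest ratio if it formed micron-sized aggregates, which can raise expression and toxicity together despite good binding and charge. These particles, though, stay below 200 nm under the conditions the cells experience. There is no aggregation for a change in mixing pH to investigate. Viability falling with added polymer fits ordinary polymer toxicity, so the straightforward reading holds. I will recommend ratio 6, the lowest tested that gives adequate expression, and confirm its performance in our normal functional assay.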